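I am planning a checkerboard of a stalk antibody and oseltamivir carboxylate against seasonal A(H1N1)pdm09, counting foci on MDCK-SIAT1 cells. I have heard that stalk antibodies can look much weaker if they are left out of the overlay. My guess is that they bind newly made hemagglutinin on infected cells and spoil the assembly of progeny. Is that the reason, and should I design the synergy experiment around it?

Plan around the timing effect, which is real. For at least one stalk antibody, washout raises the EC50 about 3- to 17-fold with some A(H1N1)pdm09 and A(H3N2) viruses on your cells. It most likely stops established infections from growing into countable foci. Your explanation is possible but has not been demonstrated. Ordinary fusion blockade of released progeny, or of inoculum that has yet to fuse, would look the same.

Whatever the cause, keep both agents in the overlay. Otherwise you would be combining a sustained drug treatment with an antibody that may have lost most of its opportunity to act.

1. Find each agent's EC50 under the conditions below, using about eight threefold dilutions. For an antibody expected near 0.6 μg/ml, cover 30 to 0.014 μg/ml.

2. Build a triplicate grid around those values, including each agent alone and untreated wells.

3. Preincubate virus with the agents for 1 h at room temperature, using enough for 30 to 60 foci per untreated well.

4. Adsorb in 24-well plates for 1 h at 37°C.

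5. Replace the inoculum with 0.5% Avicel in EMEM containing both agents at their assigned concentrations. Incubate for 16 to 20 h at 37°C.

6. Wash, fix, stain for nucleoprotein and count clusters of at least five infected cells.

7. Express counts as fractions of the untreated count. Under Bliss independence, the expected fraction remaining for a combination is the product of the two single-agent fractions. Look for values reproducibly below that across independent runs.

Any synergy you find applies to focus formation and will not identify the step being blocked. Dropping preincubation would gain no potency, and you would first need to show that overlay-only and continuous EC50s agree within about twofold. Run the grid with continuous exposure and report that timing with the results.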